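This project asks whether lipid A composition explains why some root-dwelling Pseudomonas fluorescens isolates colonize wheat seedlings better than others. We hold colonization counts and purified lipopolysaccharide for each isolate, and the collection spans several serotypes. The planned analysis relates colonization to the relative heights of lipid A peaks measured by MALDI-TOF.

The default would be one hydrolysis throughout: 1% acetic acid, 1% SDS, 100°C, one hour. However, an isolate might need around fourfold more acid, detergent and time, and its partly released lipid A could distort the correlation.

We will therefore first verify that treatment removes each isolate's O-antigen ladder on silver-stained gels. Resistant isolates will undergo four-hour time courses, sampled hourly, with both reagents at 2%, then 4% if needed. Profiles from the gentlest successful escalation will enter the analysis once confirmed on independent preparations (1 M acetic acid, 100°C, 1.5 to 4 hours).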